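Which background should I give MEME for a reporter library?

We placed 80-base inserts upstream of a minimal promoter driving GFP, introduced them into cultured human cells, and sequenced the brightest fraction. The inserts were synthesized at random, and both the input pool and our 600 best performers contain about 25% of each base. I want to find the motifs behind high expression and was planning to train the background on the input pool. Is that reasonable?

Yes, use the input pool. A matched background causes trouble when the sequences are strongly skewed, as in AT-rich promoters, where real sites sharing the skew look like chance. Such cases call for an additional search with a generic background. Your inserts have even base frequencies, so that masking effect is absent, and the input represents exactly what your winners were selected from. Build the model from it, run MEME on the 600 inserts, and confirm the leading motifs by mutating them in your reporter.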